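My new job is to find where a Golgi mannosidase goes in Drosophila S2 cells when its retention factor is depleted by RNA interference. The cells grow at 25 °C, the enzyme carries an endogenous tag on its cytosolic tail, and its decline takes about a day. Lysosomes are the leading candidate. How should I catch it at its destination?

My reflex is overnight bafilomycin and a stain. But that means inhibiting machinery found at the start of the journey as well as the end. Whenever a reagent disturbs two contributors to one measurement, the familiar one gets the whole interpretation. The zinc chelator TPEN also removes copper, for instance, and so zinc can be credited with things that copper does.

My overlooked contributor would be Golgi acidification. In mammalian cells, prolonged bafilomycin can restore a poorly retained enzyme within the Golgi, probably by holding up its departure. I don't know that fly cells behave this way, but they use the same kind of pump. If they do, I would see empty lysosomes and dismiss the right answer.

I will therefore isolate lysosomes from control and depleted cells that have never seen bafilomycin, first confirming that the fraction is free of Golgi and endoplasmic reticulum. Half the cultures will stay untreated. Half will get E64d, leupeptin and pepstatin A for 24 hours, if they tolerate it, since digestion could otherwise leave almost nothing. I will blot for the tag with long exposures, keeping the bottom of the gel for stubs that staining wouldn't identify. If the enzyme goes there, depletion should increase the lysosomal protein or fragments in at least one set, though a blank would leave the question open.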